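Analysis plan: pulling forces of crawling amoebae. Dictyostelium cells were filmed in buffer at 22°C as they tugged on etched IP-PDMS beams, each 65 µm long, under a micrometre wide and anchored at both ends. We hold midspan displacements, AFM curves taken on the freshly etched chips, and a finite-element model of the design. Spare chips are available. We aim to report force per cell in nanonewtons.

Immersion alone can make slender IP-PDMS beams about six times softer, while warming or two days in medium adds little. Our dry curves would therefore inflate the forces.

We will recalibrate in buffer, pushing sideways at midspan, and calculate k = k_c/[(S − 1)cos²θ], where k_c is cantilever stiffness, θ its tilt, and S the rigid-substrate slope divided by the beam slope. Force will be k times displacement.

Our model will neither supply nor adjust k, because wet beams can be three to eight times stiffer than predictions omitting prestress. These ratios rest on one design, so we will measure ours.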